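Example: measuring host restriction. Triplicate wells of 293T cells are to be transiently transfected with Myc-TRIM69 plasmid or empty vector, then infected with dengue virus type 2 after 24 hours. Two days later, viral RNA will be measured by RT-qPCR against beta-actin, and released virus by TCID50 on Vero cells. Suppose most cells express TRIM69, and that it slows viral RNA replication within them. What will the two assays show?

Slower RNA replication leaves fewer genomes for translation and packaging, so it should reduce both intracellular viral RNA and released virus. Two days allows dengue enough amplification for that difference to develop. Untransfected cells will still support normal replication and limit the effect: if a fifth escaped transfection, even complete restriction in the rest would give only about a fivefold fall in one round. With most cells expressing TRIM69, however, a reduction should remain visible.

Overexpression could also harm cells and lower virus yield nonspecifically. To explain a severalfold fall, it would have to kill or seriously impair much of the culture, and nothing given suggests that. Empty vector controls for transfection stress, while beta-actin normalisation largely corrects the RNA measurement for cell number. A parallel viability reading would document this, but toxicity is no reason to change the prediction when slowed replication is already assumed.

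Both assays should therefore show restriction. TRIM69 wells will contain less dengue RNA relative to beta-actin, and their supernatants will give a lower TCID50 per millilitre on Vero cells than empty-vector controls, although the two fold changes need not match.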